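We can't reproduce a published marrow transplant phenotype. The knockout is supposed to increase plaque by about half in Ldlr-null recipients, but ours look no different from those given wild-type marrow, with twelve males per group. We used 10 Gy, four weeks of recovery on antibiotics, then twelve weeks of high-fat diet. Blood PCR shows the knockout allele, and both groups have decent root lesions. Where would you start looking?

I'd start with lesion stage, while confirming that the marrow was really replaced. Twelve per group should usually reveal a 50% increase, unless your scatter is large.

- Your lesions may be too advanced. Macrophage effects often show early and fade as the root catches up. Compare your control lesion areas, plasma cholesterol and dietary cholesterol with the paper's. If yours are further along, score any stored arches or brachiocephalic arteries, where disease develops later.
- Engraftment may be partial. Although 10 Gy normally suffices, ordinary PCR is positive even with a minority of donor cells. Run qPCR for the remaining wild-type allele in knockout recipients, aiming for over 90% donor, and confirm that macrophages lack the protein.
- The mice may differ. Many studies use females, which tend to develop larger root lesions, and donors that aren't littermates can introduce background effects. Match the published sex and substrain.
- Gut flora may matter, although I'd pursue that last. Ask the authors about antibiotics and housing when you request their exact diet.

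Before repeating, measure necrotic core and macrophage content in your existing sections. Then use littermate donors, the authors' conditions and harvests at eight and twelve weeks, scored blind. If chimerism is good and your confidence interval excludes a 50% increase, you have a credible failure to replicate that is worth reporting.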